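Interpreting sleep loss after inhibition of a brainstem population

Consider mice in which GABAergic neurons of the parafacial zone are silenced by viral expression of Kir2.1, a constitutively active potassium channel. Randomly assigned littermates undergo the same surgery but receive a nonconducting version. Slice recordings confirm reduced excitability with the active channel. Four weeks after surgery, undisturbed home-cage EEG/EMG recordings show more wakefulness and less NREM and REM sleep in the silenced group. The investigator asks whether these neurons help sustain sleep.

The first thing to establish is how the neurons were switched off. When silencing relies on the ivermectin-gated channel GluCl, this pattern is ambiguous, because 10 mg/kg of intraperitoneal ivermectin can raise wakefulness and lower both sleep states on its own. Such experiments need a validated dose and drug-treated animals without a functional channel.

Kir2.1, however, conducts without an activating drug. These mice received no ivermectin, so there is no dose to validate and no drug effect to subtract. The littermates already account for surgery and viral expression, and the usual comparison between groups is appropriate.

Score the recordings without knowledge of group. For each mouse, sum the minutes of wakefulness, NREM and REM in the light and dark phases. Estimate each effect as the silenced group's mean minus the control mean, with a confidence interval, and check histologically that expression lies in the intended region. A clear loss of sleep supports the conclusion that activity in these neurons helps maintain normal sleep amounts.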